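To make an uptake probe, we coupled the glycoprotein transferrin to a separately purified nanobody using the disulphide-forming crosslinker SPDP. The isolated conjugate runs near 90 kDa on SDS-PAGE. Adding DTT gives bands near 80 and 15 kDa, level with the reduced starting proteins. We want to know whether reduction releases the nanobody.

Joining proteins A and B through a disulphide gives a species of mass roughly A + B, so breaking that bond should regenerate both starting bands.

A downward shift can deceive when cleavage of one precursor is in question. Soluble, truncated α2δ-1 shifts even while mostly uncleaved, and needs C-terminal and intact-mass checks. Your proteins began as separate molecules, so no uncut precursor exists.

Simply match each product to its reduced starting protein. Both match, so conclude that DTT releases the nanobody.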